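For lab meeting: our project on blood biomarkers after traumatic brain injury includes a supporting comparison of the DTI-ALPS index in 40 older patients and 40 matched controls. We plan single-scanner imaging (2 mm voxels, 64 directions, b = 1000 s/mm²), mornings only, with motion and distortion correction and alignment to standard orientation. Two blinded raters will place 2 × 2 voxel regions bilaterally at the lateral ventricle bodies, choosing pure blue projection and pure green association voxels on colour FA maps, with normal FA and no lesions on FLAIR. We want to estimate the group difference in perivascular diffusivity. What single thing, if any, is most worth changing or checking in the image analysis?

The index divides left-right diffusivity in the projection and association regions by diffusivity along the other axis perpendicular to each tract. To read the excess as perivascular, I need the tissue itself to contribute equally in those two directions, or at least to have the same asymmetry in both groups.

Scanner differences, time of day, motion and head orientation are already dealt with. Blinded raters limit placement bias, and small regions away from FLAIR lesions reduce contamination by fluid and overt damage. Their noise should be manageable with bilateral averaging and 40 people per group.

I am less reassured by the pure blue and pure green voxels. Colour shows only the principal eigenvector, whereas the index depends on the two smaller diffusivities. A voxel can be convincingly blue, with normal FA, while containing a minority of callosal fibres running left to right. Association regions can likewise contain fibres crossing or fanning towards the cortex. These raise the numerator just as perivascular water would, and since perivascular spaces occupy little of normal white matter, a modest axonal contribution could rival theirs.

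That might cancel between healthy groups, but traumatic axonal injury preferentially affects callosal and other long fibres, often without FLAIR lesions. Losing the left-right minority would lower the index while preserving or even raising FA and making the colour purer. The selection rules therefore cannot exclude it. A correlation with blood markers of axonal injury would not resolve the ambiguity either.

The main risk is that altered fibre geometry will be reported as reduced perivascular diffusivity. The one check I would add is a crossing-fibre fit in the existing regions, to see whether the group difference survives accounting for the left-right secondary fibre fraction. Sixty-four directions make that feasible, although b = 1000 limits sensitivity to small crossings. If the difference shrinks substantially, I would not attribute it to perivascular diffusion, and if it persists, I would report it as an ALPS difference compatible with a perivascular contribution.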